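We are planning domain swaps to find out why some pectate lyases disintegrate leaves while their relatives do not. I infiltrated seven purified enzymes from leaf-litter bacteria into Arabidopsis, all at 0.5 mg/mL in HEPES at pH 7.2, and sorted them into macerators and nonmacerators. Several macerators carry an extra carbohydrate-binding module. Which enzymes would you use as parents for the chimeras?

Reclassify all seven at their individual pH optima before picking parents. A nonmacerator at pH 7.2 may work well elsewhere, in which case your swaps could map pH preference while you credit the binding module.

1. Assay 10 µL of each desalted protein in 190 µL of 0.2% polygalacturonate, 0.1 mM calcium chloride and 50 mM buffer. Use overlapping acetate, MES, Tris and glycine ranges across pH 3.8 to 10, comparing blanked slopes at 235 nm.
2. Dialyze each into its best phosphate-free buffer, stability permitting. Clear by centrifugation and verify activity and concentration.
3. Infiltrate at 0.5 mg/mL with uniform calcium, flanked by that sample's final dialysate and an inactive enzyme control. Make the buffer gentler if it causes injury.
4. Follow softening from five hours through seven days, logging dry lesions separately, and reassay anything that fails.

This advice rests on few observations, so repeat the HEPES treatment in parallel to see which labels change. Good parents are active relatives, ideally with similar optima, that still differ in maceration.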